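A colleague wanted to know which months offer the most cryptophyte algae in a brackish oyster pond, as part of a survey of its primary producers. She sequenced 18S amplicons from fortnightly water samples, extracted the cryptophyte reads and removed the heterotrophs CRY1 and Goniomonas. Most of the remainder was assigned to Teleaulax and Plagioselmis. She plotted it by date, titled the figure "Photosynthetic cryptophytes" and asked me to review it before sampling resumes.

The title claims more than the reads can show. Cryptophytes without visible chloroplasts can be abundant, and some apparently receive the names of photosynthetic genera. They would survive her filter and could inflate the curve or put a peak in the wrong month. The curve needs to come from cells scored for plastids, so I recommended the following.

1. With every DNA sample, keep one aliquot in Lugol's solution. Fix another with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it.
2. Count and measure chloroplast-bearing cryptophytes in settling chambers. For biovolume, multiply each taxon's concentration by its mean cell volume and add the products.
3. Label filter sections by CARD-FISH (fluorescence in situ hybridization with signal amplification), using CryptoB for cryptophytes generally and a CRY1 probe separately. Check probe specificity and confirm that known phototrophs still fluoresce after processing.
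4. Counterstain with DAPI and score every labeled cell for chloroplast autofluorescence. This supplies the distinction that the names cannot.
5. Divide plastidic labeled cells by all DAPI-stained eukaryotes, then multiply by eukaryotes per milliliter. Repeat for aplastidic cells, subtracting CRY1 to estimate what its exclusion misses.
6. Plot plastidic concentration or biovolume at each depth as the result, with aplastidic cells and reads as separate series.
7. Compare peak dates and heights with chlorophyll-a or, better, cryptophyte pigments. An unmatched read peak suggests heterotrophs, although copy number and shifts in other taxa also matter.

She cannot rescue the old curve with one correction factor, because the plastidic share changes over time. Unless archived cells or monitoring counts turn up, it should be titled "cryptophyte 18S relative abundance, plastidic and aplastidic combined."

The evidence for these hidden cells is limited and comes from fresh water, and their affiliation is inferred. A season of counts will show whether they matter in her pond.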